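A marker that seems exclusive in one survey often marks other cells under other conditions. The breathless enhancer serves well for imaging fly embryo airways, where the eye ignores stray fluorescence. A cell sorter collects every bright cell, so the resulting "airway" profile includes several other tissues.

Similarly, antibody against Ly6G removes mouse neutrophils, but in allergic lungs many eosinophils carry Ly6G too. They can also disappear, probably by direct depletion, and neutrophils are then credited with their effects.

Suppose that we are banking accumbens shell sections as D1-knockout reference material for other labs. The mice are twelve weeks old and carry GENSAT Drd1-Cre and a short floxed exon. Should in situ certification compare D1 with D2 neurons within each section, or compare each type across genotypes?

The first option trusts a marker to leave the reference cells alone, yet unsurveyed cells or stages may share it. D2 neurons are our eosinophils: losses there would make D1 deletion look weak while concealing its breadth.

Compare genotypes. This driver can deplete the mRNA in most shell D2 neurons, possibly through early Cre activity. Other alleles may differ, so certify each:

1. Hybridize conditional, Cre-negative and germline-null tissue together, with Drd1 and Drd2 probes.
2. Set thresholds from the two controls and score blind. A one-dot threshold can pass a fifth of null cells.
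3. For each type, calculate (conditional − null) / (Cre-negative − null).
4. Certify only if D1 is near zero and D2 near 100%.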